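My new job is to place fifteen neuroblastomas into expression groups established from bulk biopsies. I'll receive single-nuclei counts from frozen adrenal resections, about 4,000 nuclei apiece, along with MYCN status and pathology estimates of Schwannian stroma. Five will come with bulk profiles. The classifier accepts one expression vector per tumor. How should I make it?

Whatever I choose, I'll be reconstructing a specimen from the bits that reached the instrument. Those bits have passed through sampling and extraction, neither of which is even-handed. Adding them all together could give a blend that the original tissue never had, and the classifier would find neighbors for that blend.

Here the surplus might be Schwann cells, lymphocytes or adrenal cortex. A tumor could end up beside stroma-rich references whatever its neuroblasts are doing. Related chromaffin tumors can be displaced by normal nuclei, probably for this reason, but not every lab finds the same, and neuroblastoma needs its own test.

So my first-choice vector will contain just the neoplastic nuclei, though the groups were learned from whole biopsies. I'll pick them using markers and inferred copy-number changes, leave out diploid supporting cells, and sum raw counts without integrating across patients. A second vector will include everything. After normalizing each set to the reference and correcting for platform, I'll see which better reproduces the five bulk calls. I'll also check whether any group is defined chiefly by stromal or immune genes, since my default could fail there.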